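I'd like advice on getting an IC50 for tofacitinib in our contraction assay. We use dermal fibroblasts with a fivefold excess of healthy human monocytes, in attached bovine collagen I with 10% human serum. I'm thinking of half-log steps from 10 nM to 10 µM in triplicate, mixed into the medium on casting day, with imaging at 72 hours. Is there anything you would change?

Add your main dilution series at 24 hours, and run a duplicate series at casting. In your system, 1 µM tofacitinib strongly inhibits contraction after that one-day wait, but gels receiving it immediately go on to contract strongly. Your current design could make an active drug look feeble. The timing effect hasn't been mapped at other concentrations, which is why both curves are worth having.

Cast both sets from one cell mixture, keep DMSO constant, and give each set its own vehicle wells. Image everything 72 hours after casting and express contraction relative to the matching vehicle. Fit the curves separately, quoting an IC50 only where the data define one. Check viability, especially at the top doses, and verify that phospho-STAT3 is suppressed before believing a flat curve.

Don't simply dose the same wells twice, because that has yet to be shown to equal waiting. To explore it, compare 1 µM at both times with a single 2 µM dose and the delayed 1 µM wells. Make the 24-hour series your primary curve, and report the addition time beside the IC50.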